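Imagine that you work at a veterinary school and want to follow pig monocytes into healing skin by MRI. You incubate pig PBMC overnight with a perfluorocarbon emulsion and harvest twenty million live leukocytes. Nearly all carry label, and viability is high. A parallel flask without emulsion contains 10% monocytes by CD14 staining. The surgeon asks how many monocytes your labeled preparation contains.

Answer "two million," and you may be about ten times above what the cytometer would find. With human PBMC, this treatment can leave just 6–12% of the unlabeled monocyte frequency, even in low-attachment flasks. Here, that would mean 120,000–240,000 cells. Viability and uptake give no warning because they describe whichever cells you recovered.

The human evidence is sparse, and pigs may differ, so count monocytes in the labeled harvest itself. Divide your target by one twentieth of the baseline fraction. For 500 monocytes, that is 500 / 0.005, or 100,000 live events. Stain extra to cover dead cells, washes and gating. Repeat with identically handled pairs from several pigs, including transport, and plan future runs just below your worst ratio.

Then ask where any missing cells went. Compare absolute yields, stain a cold EDTA rinse of the flask, and add a pig-validated monocyte identification that does not need CD14. They may be stuck to the plastic, or they may be present with their marker dimmed.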